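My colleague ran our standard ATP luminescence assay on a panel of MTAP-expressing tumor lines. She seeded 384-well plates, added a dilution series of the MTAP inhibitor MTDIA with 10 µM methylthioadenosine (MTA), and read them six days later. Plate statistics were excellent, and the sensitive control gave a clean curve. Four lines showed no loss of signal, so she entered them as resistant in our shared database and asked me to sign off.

Change those entries to "unresolved" and retest for 12 days or more with supplemental MTA. Slow responders can look untouched after six days and still finish with nanomolar IC50s. One tentative explanation is that they buffer the drug early by increasing MTAP protein. Neither excellent plate statistics nor a fast control addresses that delay, and anyone using the database could pick a sensitive line as a negative control.

Simply incubating the small wells longer would let the controls overgrow. Keep the cultures in larger wells, expand them every four days, and supply fresh medium, drug and MTA every two days. Test a broad range upward from roughly 1 nM at 0, 10 and 20 µM MTA, because 10 µM alone can greatly understate sensitivity.

Read aliquots on days 4, 8 and 12, checking that luminescence tracks viable counts. Scale for sampling and discarded cells, normalize to the corresponding MTA-only culture, and take the 50% crossing as the IC50. Rerun discordant points and keep going if values are still decreasing. I would approve "resistant" only for lines flat to the end, with duration and MTA level recorded.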